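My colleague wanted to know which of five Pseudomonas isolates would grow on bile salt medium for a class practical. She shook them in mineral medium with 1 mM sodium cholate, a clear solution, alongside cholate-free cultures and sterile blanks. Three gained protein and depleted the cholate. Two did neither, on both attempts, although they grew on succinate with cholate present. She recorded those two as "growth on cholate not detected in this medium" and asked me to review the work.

Her reading is sound, and she can use the three growers for the practical.

A negative steroid culture deserves suspicion when the compound may not have reached the cells in a usable form. That happens with poorly soluble steroids such as cholesterol and testosterone, particularly among actinobacteria. For those substrates I would ask for cultures without carrier, with methyl-β-cyclodextrin and with tyloxapol, since a given pairing may work in only one.

Here the substrate was sodium cholate, and it was already completely dissolved. There was no solid to disperse, so a solubilizer series has no evident delivery problem to fix. Growth on succinate in its presence also shows that the two isolates were alive and tolerated that concentration.

She should finish the analysis as usual, subtracting the protein in cholate-free cultures and comparing residual cholate with the sterile blanks. Protein gain together with depletion supports sole-carbon use by the three growers. Her wording for the other two is appropriately limited to the medium tested, and it answers the question she asked.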